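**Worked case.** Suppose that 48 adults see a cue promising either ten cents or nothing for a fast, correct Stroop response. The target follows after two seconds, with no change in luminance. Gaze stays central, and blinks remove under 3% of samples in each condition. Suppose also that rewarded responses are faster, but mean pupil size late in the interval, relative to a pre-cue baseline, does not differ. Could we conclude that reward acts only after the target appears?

Blinks are an unlikely explanation, since the losses are small and balanced. More important is that the inference treats an unchanged reading as an unchanged state. Any gauge that lags describes the recent past, and understates whatever has only just begun. Preparation for a predictable target probably begins late, and the pupil is such a gauge. The conclusion might thus assign to target processing a benefit that arose beforehand.

The better test is dilation rate, which can differ clearly when size does not. Locate the last rise in the grand average, provisionally 700 ms before the target, and fit lines from there to 300 ms after onset for each person and condition. Extra preparation should appear as steeper slopes on rewarded trials. Before accepting that reading, confirm that the ramp is roughly straight and that the difference keeps its sign when the window shifts modestly.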